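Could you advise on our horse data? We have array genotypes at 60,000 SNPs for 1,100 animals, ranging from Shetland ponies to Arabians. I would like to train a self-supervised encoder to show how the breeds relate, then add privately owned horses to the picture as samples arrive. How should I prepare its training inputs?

Make allele flipping your main way of generating contrastive pairs. Give every copy of a horse its own probability, uniform on 0–0.99, of having each marker changed. Selected homozygotes become heterozygous, and selected heterozygotes become either homozygote with equal chance. Add masking afterward only as a supplement.

Although masking by itself looks safer, expect roughly fourfold more misclassified new horses, even if you mask heavily. Support for that figure is limited, so compare both schemes on withheld horses, labeling each by its three closest training neighbors.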